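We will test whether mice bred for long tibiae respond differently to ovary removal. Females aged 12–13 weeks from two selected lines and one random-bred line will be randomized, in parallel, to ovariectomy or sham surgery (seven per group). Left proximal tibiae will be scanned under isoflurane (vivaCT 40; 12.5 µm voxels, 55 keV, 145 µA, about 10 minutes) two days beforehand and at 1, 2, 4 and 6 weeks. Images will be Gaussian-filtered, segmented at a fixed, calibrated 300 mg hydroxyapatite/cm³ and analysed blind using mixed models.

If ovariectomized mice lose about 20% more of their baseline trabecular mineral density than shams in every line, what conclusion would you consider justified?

Each mouse undergoes one operation and five scanning sessions, each involving handling, anaesthesia, about ten minutes of local irradiation and recovery. Brief cooling or stress cannot appreciably change mineral content during a scan, but the cells of the left tibia accumulate radiation exposure, roughly 0.5–1 Gy per session. This could cause some trabecular loss. Shams receive the same exposure, however, so radiation would have to affect ovariectomized bone much more strongly to create the result, or do so unequally among lines to conceal a real difference. A modest contribution is plausible, but oestrogen withdrawal readily produces a loss of this size within six weeks, and these spaced doses should leave the bone able to respond.

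The tibia could also be unchanged yet read differently if the scanner's calibration drifted, moving thin trabeculae across the fixed threshold. Drift in a maintained scanner is likely to be roughly a percent or two, far below the observed effect. Because the groups run in parallel, it would also affect sham and ovariectomized mice together and largely cancel from their comparison.

Finally, the lines could differ by less than the experiment can resolve. If individual losses had a standard deviation of roughly ten percentage points, seven mice per group would give a 95% interval of about ±15 points on the difference between two lines' ovariectomy effects. An absent or doubled response would probably be apparent, whereas a five-point difference would not.

The justified conclusion is that ovariectomy causes substantial proximal tibial trabecular loss in all three lines, with no evidence that selection for long tibiae changed the proportional response over six weeks. The line-by-surgery-by-time interaction should be reported with its confidence interval, since the result supports broadly similar responses without establishing that they are identical.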